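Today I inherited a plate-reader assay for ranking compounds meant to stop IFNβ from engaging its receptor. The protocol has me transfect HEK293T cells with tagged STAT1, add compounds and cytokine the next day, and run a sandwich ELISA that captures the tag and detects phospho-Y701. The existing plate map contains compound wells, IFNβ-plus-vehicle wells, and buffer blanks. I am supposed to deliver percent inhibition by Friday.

Most people would start by subtracting the buffer blank and treating everything left as interferon response. I cannot assume that. Surplus STAT1 can be phosphorylated independently of the receptor, and my capture antibody would collect it too. Even a perfect blocker might then seem feeble.

Before screening, I will run wild-type and IFNAR1-knockout cells with and without IFNβ at several plasmid doses, measuring total STAT1 in parallel. I will check empty-vector and untransfected lysates by blot, since tag capture misses native protein. Knockout signal that increases with STAT1 dose would implicate overexpression, whereas vector-induced signal confined to wild-type cells would suggest secreted interferon.

Calling phospho divided by total R, I want treated R over untreated R to be well above one in wild-type cells, with low, unchanged knockout values. Then inhibition is 100 × (stimulated R − compound R)/(stimulated R − untreated R).

Our cells may be fine, as this behavior is inconsistent across labs. Using less DNA is only a plausible remedy, so my fallback is an endogenous STAT1 ELISA without transfection.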